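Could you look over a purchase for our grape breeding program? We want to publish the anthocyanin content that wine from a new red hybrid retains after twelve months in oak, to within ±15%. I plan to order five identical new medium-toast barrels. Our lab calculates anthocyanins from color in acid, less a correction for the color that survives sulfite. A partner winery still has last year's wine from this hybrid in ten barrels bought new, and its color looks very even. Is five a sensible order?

Hold the order until you have tested those ten barrels individually, using both your current assay and either liquid chromatography or the pH-differential assay.

Even color is little reassurance. After a year, color intensity and phenols may have a between-barrel coefficient of variation (CV) near 3%, while anthocyanins calculated your way can reach 30–50%, even with one cooper. Polymerization leaves only a small remainder after the subtraction, which magnifies modest differences.

For each assay, calculate the CV across barrel means. Then find the smallest n for which t × CV/√n is at most 15, using the 95% t value with n − 1 degrees of freedom. At 37%, your five barrels give about ±46%, and you would need about 26. At 10%, five are enough.

The alternative assays can give 3–10% in other wines, but the evidence is sparse, the reason is unknown, and your hybrid may behave differently. Consider a larger order, a wider interval or another trait only after the pilot. When you publish, report the interval you achieved.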